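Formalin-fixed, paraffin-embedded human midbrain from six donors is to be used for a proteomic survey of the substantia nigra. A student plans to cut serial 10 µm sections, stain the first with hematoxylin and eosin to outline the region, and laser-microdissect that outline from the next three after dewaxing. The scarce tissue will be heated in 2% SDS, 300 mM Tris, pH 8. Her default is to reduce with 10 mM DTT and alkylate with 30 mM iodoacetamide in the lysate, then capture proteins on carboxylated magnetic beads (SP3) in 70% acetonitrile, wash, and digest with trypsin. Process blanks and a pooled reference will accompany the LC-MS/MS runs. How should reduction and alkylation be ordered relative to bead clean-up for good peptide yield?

The protein must pass from fixed tissue into solution, onto the beads and finally into the digest, so the best order depends on where it could be lost.

Only the guide section is stained, so the collected tissue carries no dye. Heating in SDS and concentrated Tris solubilizes protein and reverses many formaldehyde adducts, with Tris scavenging the released aldehyde. Some protein may remain cross-linked or bound to nigral neuromelanin, but postponing reduction would not release it.

In the lysate, SDS exposes cysteines and pH 8 suits both reactions. The 10 mM DTT contributes 20 mM thiol, leaving about 10 mM iodoacetamide even if every thiol reacts. Protein thiols from such scarce tissue add little demand, and 300 mM Tris absorbs the acid produced. Nigral iron could promote thiol oxidation, but the amount in three microdissected sections should be small beside the DTT.

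At capture, adding acetonitrile to 70% dilutes Tris to about 90 mM and SDS to 0.6%. Binding depends on solvent-driven protein aggregation, which neither requires free cysteines nor should be hindered by millimolar amounts of spent reagent. The washes then remove detergent and residual iodoacetamide before they can impair trypsin or modify newly formed peptide amino termini.

Reversing the order would mean treating aggregated protein with potentially less accessible cysteines. The reagents would then either remain in the digest or require another capture and wash, adding an opportunity for loss without an evident benefit.

The student should therefore keep her default order: reduce and alkylate in the lysate, then capture on SP3 beads, wash and digest.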